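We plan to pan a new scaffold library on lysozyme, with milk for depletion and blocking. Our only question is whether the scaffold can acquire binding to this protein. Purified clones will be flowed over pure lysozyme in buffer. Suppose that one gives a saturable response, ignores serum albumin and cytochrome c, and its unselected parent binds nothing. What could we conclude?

Most people would suspect simple attraction to lysozyme's positive charge, but the silence on similarly basic cytochrome c argues against that.

Your blocker does contain a relative of the target, and depletion against a mixture can leave binders to its components behind. With milk, lysozyme binders can emerge that hold α-lactalbumin just as tightly, and yours might be one.

That misleads only if you claim discrimination, or if the relative could be supplying the signal. You claim no discrimination, and your surface carries pure lysozyme. A clone that bound both proteins would answer your question equally well.

Go ahead with the panel as planned. That result would show that the scaffold has acquired lysozyme binding.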